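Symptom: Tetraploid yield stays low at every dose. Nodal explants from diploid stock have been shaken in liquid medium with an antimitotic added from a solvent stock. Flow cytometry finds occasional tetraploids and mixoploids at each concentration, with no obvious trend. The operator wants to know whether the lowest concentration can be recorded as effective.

Repeat the run with a solvent-only control, and measure its ploidy as well as its survival. Shaking with solvent sometimes generates polyploids unaided, so a low, flat response may involve no drug effect. The frequency is not well established and must be checked for your genotype.

Match the solvent level, agitation, timing and subcultures, aiming for at least 60 screened shoots per group, each from a different explant. Subtract the control's tetraploid yield from each dose's yield and apply Fisher's exact test. Record a dose as effective only if it clearly beats the control.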